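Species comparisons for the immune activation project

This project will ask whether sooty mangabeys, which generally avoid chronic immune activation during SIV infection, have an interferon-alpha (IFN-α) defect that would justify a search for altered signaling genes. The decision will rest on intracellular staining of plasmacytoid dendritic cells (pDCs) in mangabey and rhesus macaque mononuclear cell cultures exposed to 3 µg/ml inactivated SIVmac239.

Blocking secretion after several hours and equating faint staining with a defect risks launching a gene search over a handling effect. Both species induce IFN-α mRNA several hundredfold by 2 hours, although mangabeys return to baseline overnight while macaques stay elevated.

1. Stimulate straight after collection and isolation, matching times across species. Unconfirmed experience suggests that a few hours' delay greatly weakens mangabey pDC responses.
2. Add 10 µg/ml brefeldin A at 2 hours, because it cannot hold back cytokine already released. Early addition seems more sensitive in both species, though this too is only anecdotal.
3. Stain at 18 hours, with unstimulated wells to define background. Expect around 40% positive pDCs in mangabeys and two-thirds in macaques, so some gap is normal.
4. If staining is weak, compare immediate with 4-hour-delayed processing in several animals per species, blocking at 2, 4 or 8 hours. This separates the two timing effects.

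Open the gene search on grounds of deficiency only if promptly handled mangabey cells remain weak across animals at the best block time.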